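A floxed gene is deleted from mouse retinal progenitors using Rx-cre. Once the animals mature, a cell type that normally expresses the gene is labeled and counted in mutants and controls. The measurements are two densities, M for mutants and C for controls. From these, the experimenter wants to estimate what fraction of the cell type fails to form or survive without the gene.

Let r be the fraction of the relevant precursors that recombined, and L the true fractional loss among their descendants. Assume a cell-autonomous effect, similar retinal areas and no compensatory growth.

Unrecombined precursors contribute C(1 − r), and recombined ones contribute Cr(1 − L). Adding these gives M = C(1 − rL), so the observed loss is 1 − M/C = rL.

Counts alone thus cannot separate r from L. If half the precursors recombine, an absolute requirement appears as a loss of only half. Additional animals merely estimate that diluted value more precisely.

To recover L, sample where r approaches one. For Rx-cre, this can be nasal retina, which dorsoventral sections through the optic nerve head miss. The evidence for that location is thin, so verify it by target-protein staining of oriented wholemounts, independently of cell loss. Then section nasotemporally, measure M and C at matching nasal positions, and keep temporal results apart.

The model also supplies a check. When L equals one, every remaining cell is unrecombined and should stain for the protein. Protein-negative survivors imply that L is below one.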